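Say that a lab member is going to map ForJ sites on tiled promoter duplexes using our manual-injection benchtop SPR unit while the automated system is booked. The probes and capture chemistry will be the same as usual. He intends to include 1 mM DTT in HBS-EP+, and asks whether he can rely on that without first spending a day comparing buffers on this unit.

Yes. Reductant is known to reveal ForJ's specific sites in tiled SPR screens, and injecting by hand changes neither the protein nor the kind of measurement. Omitting it risks oxidized ForJ, which responds strongly on all probes and appears to have no preferred sequence.

1. Add fresh 1 mM DTT to the buffer reservoir and to the protein diluent, because HBS-EP+ has no reductant of its own. Do so even if the protein was purified with TCEP, which should not be relied on as a substitute.
2. Load 10, 100 and 1,000 nM ForJ, since the lower concentrations alone could miss a weak site.
3. Give each probe 60 seconds of binding and 60 seconds of dissociation at 50 µL/min, so that readings are comparable.
4. Correct for DNA loading by dividing the late, reference-subtracted response by Rmax and multiplying by 100. For a single bound dimer, Rmax = captured DNA response × (dimer mass/probe mass) × 0.78.
5. Align the duplexes that score positive, and record their common sequence as the ForJ site.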